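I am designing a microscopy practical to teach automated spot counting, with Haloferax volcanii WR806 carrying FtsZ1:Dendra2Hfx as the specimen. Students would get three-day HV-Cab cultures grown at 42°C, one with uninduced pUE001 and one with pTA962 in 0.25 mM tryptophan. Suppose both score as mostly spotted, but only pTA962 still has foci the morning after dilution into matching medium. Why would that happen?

The matching scores conceal different starting states. Uninduced pUE001 cells have several little spots that are gone within 12 hours of regrowth. Induced pTA962 cells usually have one big focus, around ten times as bright, and about half still show foci at 18 hours. A yes-or-no count discards the brightness difference.

The reason for the bright foci is unsettled. Constant induction may make too much fusion protein, or the higher-output pTA962 system may be responsible, and the suggestion that they are aggregates has not been tested. Your two cultures differ in both plasmid and inducer, so they cannot separate those explanations.

Have students measure spot intensity, size and number as well as the positive fraction. They should share fixed settings that reveal dim spots without clipping bright ones, take background from supplemented plasmid-free cells, and list midcell rings separately.

For a foci-free demonstration slide, grow pUE001 entirely without tryptophan, adding 0.45 mM uracil and 0.16 mM thymidine. Tell students to expect faint rings, and dilute into fresh medium 12 to 18 hours before class.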